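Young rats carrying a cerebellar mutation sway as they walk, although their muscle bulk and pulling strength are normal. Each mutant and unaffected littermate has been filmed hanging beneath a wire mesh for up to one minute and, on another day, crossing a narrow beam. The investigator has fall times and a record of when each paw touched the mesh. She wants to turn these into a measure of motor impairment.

A score that charges one error whenever the hindpaws leave the mesh could rank the healthy rats worst. Consider how that count arises:

Expected releases = hanging time × (rate of lost holds + rate of releases during climbing).

The error score assumes that the second rate is negligible. Yet a capable animal can probably afford to hang by its forelimbs, while a strong but unsteady one keeps its hindpaws anchored and stops. The second rate can therefore dominate and decline with impairment, even though both animals last the minute.

This suggests two measures, scored blind:

R = hindlimb releases with the forepaws holding ÷ hanging time.

I = seconds immobile ÷ hanging time.

Provisionally, higher R is better and higher I is worse. Tally missed grasps and slips ending in falls separately. Pauses can be brief, so try a 1 s minimum and settle it on coded pilot clips.

The supporting evidence is limited and comes from mice. Calculate Spearman correlations between each measure and beam slips within each genotype. If R rises with slips, reconsider releases as failures.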